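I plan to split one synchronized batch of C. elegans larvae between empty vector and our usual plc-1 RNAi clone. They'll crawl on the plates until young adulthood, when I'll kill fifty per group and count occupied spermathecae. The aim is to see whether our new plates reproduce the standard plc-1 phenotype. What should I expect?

Age differences would be most people's worry, but splitting a synchronized batch covers that. You are also scoring an outcome that a second mechanism might sustain, which can conceal the loss of the first. An added nuclear import signal, for instance, can hide a deleted motif's binding role, possibly by binding in its place. In worms, movement may help expel embryos, which could explain why a knockdown can count as normal yet fail when immobilized.

To mislead you, though, that help would have to erase the phenotype you're checking. The standard plc-1 phenotype is measured in crawling worms, with any help already included. Expect nearly 100% occupancy against roughly a fifth in controls. Count as planned, and accept the plates if you see that contrast.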